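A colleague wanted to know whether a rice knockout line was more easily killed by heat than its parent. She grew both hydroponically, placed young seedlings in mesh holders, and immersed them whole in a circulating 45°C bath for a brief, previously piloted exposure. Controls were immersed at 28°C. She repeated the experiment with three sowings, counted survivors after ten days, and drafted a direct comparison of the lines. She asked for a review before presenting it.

Survival after heating can reflect water retention whenever leaves lose water faster than roots replace it. This matters when hydroponic rice stands for days in hot, unsaturated air, where shoots can dry lethally despite a full reservoir. In that setting, testing at moderate and near-saturated humidity helps distinguish water conservation from other protection.

Her seedlings, however, were entirely underwater during a brief exposure. Their shoots could not transpire while being heated, so there was no evaporative drying for either line to resist. Adding a humidity comparison would tell her nothing about what happened in the bath.

She should go ahead with her analysis. For each sowing, she should divide survivors by seedlings treated and take the difference between knockout and parent. She can then present the average difference with its uncertainty, using sowings as replicates and showing the 28°C controls alongside. Provided those controls stayed healthy, reliably lower survival in the knockout supports the usual reading that it is more sensitive to this heat shock.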